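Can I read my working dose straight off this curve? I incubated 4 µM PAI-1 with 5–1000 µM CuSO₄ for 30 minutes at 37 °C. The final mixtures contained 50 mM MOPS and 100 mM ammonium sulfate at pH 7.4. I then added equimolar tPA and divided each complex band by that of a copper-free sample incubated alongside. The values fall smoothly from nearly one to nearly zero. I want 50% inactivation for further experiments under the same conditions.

Yes, you can. Such curves mislead when PAI-1 meets copper in strongly stabilising buffer, around 250 mM ammonium sulfate, because the salt suppresses inactivation and can push the midpoint beyond 1000 µM. Your reactions contained 100 mM, which already suits a copper challenge, so there is nothing to change.

Plot the remaining fraction against log copper concentration and interpolate at 0.5, using the points on either side. Your incubated control already accounts for spontaneous activity loss. Use that dose, keeping the buffer, protein concentration, temperature and 30-minute exposure the same.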